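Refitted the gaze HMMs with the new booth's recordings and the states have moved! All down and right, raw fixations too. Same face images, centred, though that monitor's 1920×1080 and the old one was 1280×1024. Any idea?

This is almost certainly a coordinate offset. Gaze is usually recorded in pixels from the top left of the screen, and your screen centre has moved from (640, 512) to (960, 540). A centred face shown at the same pixel size therefore sits 320 pixels further right and 28 lower, taking the fixations and states with it.

To check, subtract 320 from x and 28 from y in the new data and overlay both sets of fixations on a face. If they line up, convert everything to coordinates relative to the image and refit. Match states by location, because their numbering can change between fits.

If the centres then agree but the spread differs, the software probably scaled the images. Filling the screen height would make them about 5.5% larger in pixels, which you can fix by dividing coordinates by the displayed image dimensions. If an offset remains, check that the tracker and presentation software are both set to 1920×1080. Gaze on the fixation cross, if you have one, gives you an independent estimate of the correction.

Before pooling booths, measure the face's physical width and the viewing distance in each. Equal pixel sizes can mean different visual angles, which can change how people scan a face.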